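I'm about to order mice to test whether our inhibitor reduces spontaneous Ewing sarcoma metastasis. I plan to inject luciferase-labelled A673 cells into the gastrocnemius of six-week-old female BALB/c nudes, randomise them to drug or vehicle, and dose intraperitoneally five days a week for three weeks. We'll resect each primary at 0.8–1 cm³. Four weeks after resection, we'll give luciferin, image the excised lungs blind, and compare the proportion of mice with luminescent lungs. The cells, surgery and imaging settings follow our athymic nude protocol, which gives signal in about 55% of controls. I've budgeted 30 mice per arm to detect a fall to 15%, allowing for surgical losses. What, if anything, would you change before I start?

The comparison depends on controls developing lung signal about 55% of the time. Against 15%, roughly 22 to 26 evaluable mice per arm gives 80% power, depending on the test, so thirty leaves modest room for surgical losses. A control rate near 30% would undermine that, so what matters is whether anything here lowers it.

Resecting much smaller tumours would allow less seeding, while much larger ones would add welfare problems and incomplete excisions. Imaging much earlier would miss small deposits, and much later would lose animals and let delayed metastases catch up. Both settings come from the working protocol, so I would leave them. Three weeks of dosing should cover most of primary growth, and resecting at matched volume limits the chance that smaller primaries masquerade as reduced spread. Blinded imaging of excised lungs also avoids glare from the leg.

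The host is less clearly carried over. The 55% comes from athymic nudes, which usually means an outbred stock, whereas the order is for inbred BALB/c nudes. Both lack a thymus, but they retain natural killer cells and macrophages, whose activity varies with genetic background. A large intramuscular inoculum probably sits well above the threshold for engraftment, so primaries could grow normally in either. Lung colonisation depends on a few isolated cells surviving, and a rate near one half sits on the steep part of that response. If successful seeding merely halved, a simple independent-seeding calculation takes 55% down to about 33%, though results on whether nude strain affects lung metastases differ between labs. BALB/c nudes also tend to be smaller, so the same tumour volume is a heavier burden and could force earlier surgery.

I would change the order to the same athymic nude stock and supplier that produced the 55%, and keep the rest of the design, including thirty per arm. Before ordering, check the old purchase records, since no change is needed if those animals were in fact BALB/c nudes. I cannot say that the substitution would reduce metastasis, but I am fairly confident that it is an avoidable gamble with sixty mice.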